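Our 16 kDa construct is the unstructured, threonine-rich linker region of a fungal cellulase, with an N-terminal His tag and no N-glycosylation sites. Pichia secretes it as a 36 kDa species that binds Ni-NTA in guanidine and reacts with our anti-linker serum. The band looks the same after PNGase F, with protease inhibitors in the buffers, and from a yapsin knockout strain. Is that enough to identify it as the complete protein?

No, a glycosylated fragment could pass all of those tests. PNGase F leaves O-mannose attached, inhibitors cannot undo cuts made in culture, and another protease may cut near the missing yapsin's site. O-glycans can slow a shortened chain enough to put it at 36 kDa. Even nickel capture can occur without the tag, probably through native histidine clusters, although direct proof is lacking. Check whether a cut after lysine or arginine could leave such a cluster on a tagless, threonine-rich piece.

Your best next move is Edman sequencing of the major bands from both strains. Allow for several starts, and calculate each maximum polypeptide mass as 110 Da times the residues remaining to the construct's end.

Alongside that, compare anti-His and anti-linker blots, ideally adding a C-terminally tagged construct, and stain for small fragments. Test the sugars with periodic acid–Schiff staining and broad-specificity α-mannosidase, including an enzyme-only lane, but do not treat the digested size as chain length.

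Until you have evidence for both termini, report a serum-reactive species at 36 kDa that may be truncated.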